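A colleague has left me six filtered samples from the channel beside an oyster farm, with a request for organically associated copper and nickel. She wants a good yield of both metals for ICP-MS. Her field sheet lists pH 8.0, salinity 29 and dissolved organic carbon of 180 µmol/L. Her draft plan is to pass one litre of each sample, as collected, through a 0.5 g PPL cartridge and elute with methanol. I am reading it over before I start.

My only question is whether to change the loading pH. With fresh river water I would go down to pH 2, because protonating the ligands retains about four times the carbon. That more than repays the complexes lost to acid, and roughly doubles the copper and nickel collected.

These samples have a salinity of 29, however. For copper and nickel, the benefit of acid is gone by the middle of an estuary, at a salinity of around 17, and beyond that natural pH yields as much or more. Cobalt would generally still gain from acid, but she has not asked for it. Her plan stands.

I will reserve water for total dissolved metals and load the conditioned cartridges slowly at natural pH. Each litre holds 0.18 mmol of carbon, comfortably below the roughly 0.5 mmol that this cartridge can take. Then I will rinse out the salt, dry under nitrogen and elute with methanol, carrying a blank throughout. The results will go to her as copper and nickel extractable by PPL at natural pH.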